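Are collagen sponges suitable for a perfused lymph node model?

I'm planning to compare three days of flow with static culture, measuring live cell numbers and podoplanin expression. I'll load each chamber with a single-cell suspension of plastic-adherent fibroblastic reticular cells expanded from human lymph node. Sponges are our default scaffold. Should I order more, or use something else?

Sponges suit this job. The trouble with them comes when you perfuse whole fragments of tonsil or adenoid, which lose immune cells and viability. Those belong in 0.5% agarose, as do intact lymph node pieces, which survive well in it.

You are loading a suspension of anchorage-dependent cells, with no resident lymphocytes to retain. Your cells must move into a scaffold and grip it, and plain agarose lacks the open pores and binding sites for that. Order the sponges, let the cells adhere before applying flow, and run your comparison.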